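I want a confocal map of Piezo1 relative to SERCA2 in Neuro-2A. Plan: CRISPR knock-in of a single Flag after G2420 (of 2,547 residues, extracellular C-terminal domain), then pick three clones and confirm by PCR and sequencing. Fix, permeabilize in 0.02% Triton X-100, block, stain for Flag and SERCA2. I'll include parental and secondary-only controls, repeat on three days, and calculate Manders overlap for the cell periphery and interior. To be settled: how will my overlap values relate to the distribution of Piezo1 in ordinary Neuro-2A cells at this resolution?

The obvious reading is that Flag staining will show where Piezo1 normally sits. The knock-in retains the endogenous promoter, avoiding the ER accumulation that overexpression can cause, and parental cells define the background for thresholding.

Could the tag itself change the map? It would have to impair folding or export enough to hold Piezo1 in the ER, which would inflate overlap with SERCA2. That seems unlikely for one eight-residue, hydrophilic epitope in the extracellular cap, a domain that can accommodate small insertions. It leaves the transmembrane helices and cytoplasmic C terminus intact. A subtle change in gating would matter for current recordings, but has little bearing on position in fixed cells. Agreement among three sequenced clones will also guard against clonal oddities.

Resolution sets what the numbers mean. Confocal imaging resolves roughly 250 nm laterally and 600 nm or more axially, whereas cortical ER can lie within about 30 nm of the plasma membrane. Peripheral overlap will therefore include surface Piezo1 lying near ER, while interior overlap will include Piezo1 in the ER and in nearby vesicles. With consistent thresholds, the Flag Manders coefficient gives the fraction of Piezo1 signal falling in SERCA2-positive pixels in each region.

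The obvious reading holds. The values should reasonably represent Piezo1 distribution relative to SERCA2 in ordinary Neuro-2A cells, as proximity within a few hundred nanometres, without implying binding.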